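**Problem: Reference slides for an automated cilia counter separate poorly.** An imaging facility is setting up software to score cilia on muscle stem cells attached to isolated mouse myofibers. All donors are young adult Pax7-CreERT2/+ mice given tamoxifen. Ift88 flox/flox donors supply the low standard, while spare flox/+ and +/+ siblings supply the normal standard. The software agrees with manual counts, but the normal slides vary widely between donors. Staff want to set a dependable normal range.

**Likely cause:** The normal standard includes partial-loss tissue. In adult muscle stem cells, removing a single Ift88 allele can reduce the share of cells with cilia, as well as the muscle's ability to regenerate. Slides from Cre-positive flox/+ donors can thus lower and widen the normal range. Adjusting the software cannot fix a real difference between donors.

**Remedy:**

1. Trace every slide to its donor's Cre and Ift88 genotypes.
2. Rebuild the normal standard entirely from tamoxifen-treated, Cre-positive +/+ littermates. This is the change that matters most. Match ages too, because ciliation falls in old mice.
3. Set the heterozygous slides aside, or label them as a separate class.
4. Collect roughly 20 uninjured fibers per donor from four or more donors of each genotype.
5. Label PAX7, detyrosinated tubulin and FOP. Have the software require a tubulin-positive shaft, because a FOP spot is present even in cells without a cilium.
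6. Classify each stem cell as having no cilium, one shorter than 1 µm or a longer one. Calculate percentages for each donor. Seeing some good cilia on a slide does not show that it is normal.
7. Set a provisional range from the +/+ donors, and refine it as more become available.

**Check:** From the genotype means, calculate h = (wild type − heterozygote)/(wild type − knockout). If heterozygotes made up a fraction p of the old normal donors, the old separation was (1 − ph) times the proper one. For example, p = 0.5 and h = 0.5 would cost a quarter of the separation.

Little evidence exists on how large h really is, so use your own estimate. Keep the classes apart even if a test on a handful of donors is not significant.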